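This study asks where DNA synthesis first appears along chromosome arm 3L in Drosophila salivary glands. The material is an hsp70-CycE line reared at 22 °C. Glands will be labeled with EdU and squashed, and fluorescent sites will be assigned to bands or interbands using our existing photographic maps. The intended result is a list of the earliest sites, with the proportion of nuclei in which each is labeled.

**Induction.** Third instars nearing pupation, whose natural S phases have mostly ended, will spend 30 minutes at 35 °C and recover at room temperature. The conventional 37 °C is unsuitable because it delays and staggers entry, so sites reached later would be counted among the first. Uneven recovery of transcription is the probable, untested explanation.

**Calibration.** Support for 35 °C is qualitative, and the expected timing applies to SuUR mutants reared at 18 °C. We will therefore examine glands 60, 70, 80, 90 and 100 minutes after heating ends, alongside stage-matched unshocked controls. Labeling will use 4 µM EdU in PBS for eight minutes, followed by immediate fixation. We will adopt the first time at which nearly all nuclei show early patterns, expected within 70–90 minutes.

**Scoring.** The labeled fraction alone will not count as evidence of synchrony. Site frequencies will come from nuclei with a few dozen bright signals in decondensed regions and no label in compact bands. Nuclei labeled only in thick bands and the chromocenter will be excluded as probable remnants of natural replication. Mapped sites will be checked against naturally early nuclei.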